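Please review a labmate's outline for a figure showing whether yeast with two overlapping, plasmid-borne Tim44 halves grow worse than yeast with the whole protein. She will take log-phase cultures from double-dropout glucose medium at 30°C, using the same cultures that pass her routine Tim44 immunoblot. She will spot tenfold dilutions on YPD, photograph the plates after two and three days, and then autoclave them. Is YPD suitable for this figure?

YPD is suitable, and the plan can go ahead as written. Trouble with this strain arises when cells are propagated without selection and then used for further work. Full-length Tim44 can reappear after one such night, making later measurements understate the defect.

Here the rich plates are the end of the experiment. The cells going onto them come from checked, selective cultures, and nothing will be grown or prepared from the spots. An endpoint spot test of two to three days on rich medium still reveals the growth defect of split Tim44, which is all that this figure needs to show.

She should adjust the two cultures to the same optical density, make the dilution series and spot equal volumes of both strains on the same plate. After incubation, she should photograph them under the same lighting and compare growth at matching dilutions. Independent colonies will provide the replicates. Keep the YPD plates in the protocol, take the pictures on schedule and autoclave the plates as planned.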